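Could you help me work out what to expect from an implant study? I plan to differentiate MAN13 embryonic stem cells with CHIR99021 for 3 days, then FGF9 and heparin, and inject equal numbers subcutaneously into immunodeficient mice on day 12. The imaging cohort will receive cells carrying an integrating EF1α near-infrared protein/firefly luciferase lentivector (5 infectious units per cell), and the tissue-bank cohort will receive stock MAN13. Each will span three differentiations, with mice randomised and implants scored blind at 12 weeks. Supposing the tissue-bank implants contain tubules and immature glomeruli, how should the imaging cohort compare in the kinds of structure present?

Expect the same kinds of structure in the imaging cohort: tubules and immature glomeruli, with the usual variation between implants.

Could integration or constant reporter expression alter differentiation? To remove a whole structure type, either would have to impair most of the cells. At five infectious units per cell, a transduced pool carries roughly a few insertions per cell, at different sites, so an occasional damaging insertion is diluted among competent cells. Luciferase and near-infrared proteins are generally well tolerated and have no expected effect on the Wnt and FGF signalling you are using. Differences among your three differentiations will probably exceed any effect of the label.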